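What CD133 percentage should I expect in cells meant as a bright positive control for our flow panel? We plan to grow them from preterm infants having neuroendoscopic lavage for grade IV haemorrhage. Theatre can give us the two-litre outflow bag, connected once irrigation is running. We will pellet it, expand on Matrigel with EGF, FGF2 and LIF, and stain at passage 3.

**Best answer:** Your collection begins after the original contents of the cavity have started to leave. When cells are shed into still fluid, they probably concentrate there and depart with the first portion removed. A wash can then be enormous and still be relatively poor in them.

Your bag is that wash, so expect something like a quarter of the cells to be CD133-positive, with a wide spread between donors. The explanation is untested, but the shortfall is known to survive three passages in stem cell medium. With a mostly negative control, you could easily blame a perfectly good antibody.

For a better control, grow the bloody cerebrospinal fluid that comes out before irrigation starts. Ask for it in a capped 50 mL syringe, drawn from the outflow channel with minimal suction and labelled as the first draw. Pellet it at 370 × g for 10 minutes, and do not top it up from the bag. That should give roughly 60% positive cells at passage 3. If your panel needs more, sort magnetically for CD133 after expansion.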